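Can a signal double while its source barely changes? Molecular biologists gauge a replication origin, where DNA copying starts, by measuring new strands at one nearby spot. But that spot lies on the side of a peak. Delete some intervening DNA and it moves toward the summit, so the origin looks stronger. Whenever we observe just one slice of something, moving the slice can imitate a change in the thing itself. Take that thought outdoors.

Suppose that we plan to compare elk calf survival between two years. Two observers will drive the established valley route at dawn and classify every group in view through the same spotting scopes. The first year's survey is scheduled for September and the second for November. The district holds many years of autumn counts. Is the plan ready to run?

The groups in view are our measured spot, and the season may slide them across the population as the deletion slides that spot along the peak. If mothers keep to cover early and emerge later, the second year will look better than it is. We might even announce a recovery during a decline.

In caribou, observed calf:cow ratios can rise as autumn advances despite continuing deaths, possibly for that very reason. For elk this is only a suspicion, but we cannot assume that November gives a cautious figure. So match the dates if you can. Otherwise, fit the district's ratios against day of year and year, keeping growth and decline periods apart. Use that elk slope to bring both surveys to one day, and recalculate at each confidence limit. If timing and sampling error could cover the gap, report that a change in survival is not established.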